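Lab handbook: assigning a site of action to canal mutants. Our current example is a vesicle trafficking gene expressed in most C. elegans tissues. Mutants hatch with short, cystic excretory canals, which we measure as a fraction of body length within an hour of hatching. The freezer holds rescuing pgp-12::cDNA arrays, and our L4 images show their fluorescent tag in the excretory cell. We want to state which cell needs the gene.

1. Write down when the gene could be required. Include embryogenesis, because a hatchling's canals began growing inside the egg.

2. Image whole embryos throughout that period. Use a reporter with the identical promoter fragment and, if possible, the same copy number. Give this step the most care: pgp-12 and glt-3 are called excretory-specific, yet their reporters also appear elsewhere in embryos. L4 images miss this, and independent arrays share the promoter. The tissues and levels are unspecified and no false rescue has been shown, so judge your construct directly.

3. Change drivers if other cells express it. Clone the 785 bp upstream of the T28H11.8 start codon, which has shown activity only in the excretory cell from threefold onward. Verify it and repeat the rescue to test sufficiency.

4. Establish onset from the reporter and single-cell RNA data. T28H11.8 transcripts appear several hours after the cell is born, so neither failed rescue nor lumen remaining after depletion rules out a role there.

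5. Test necessity. Insert ZF1 at the endogenous locus and express ZIF-1 from the verified driver. Targeting the protein also clears the maternal supply.

6. Always examine tag-only animals with no driver. Endogenous ZIF-1 attacks ZF1 proteins in the early embryonic soma, and some tagged alleles are therefore lethal. Compare hatching with and without the tag, and require normal canals. If the protein is needed early, use zif-1(gk117), which is viable and still permits driven depletion.

7. Validate the depletion. Protein should vanish from the excretory cell and persist around it, and driver-only canals should be normal. Put the tagged allele over a null, because a worsening phenotype suggests leftover protein.

8. Match the claim to the evidence. With pgp-12 alone, write "consistent with action in the excretory cell, although other embryonic tissues may contribute." Save "cell-autonomous" for a validated driver, specific depletion or mosaics.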